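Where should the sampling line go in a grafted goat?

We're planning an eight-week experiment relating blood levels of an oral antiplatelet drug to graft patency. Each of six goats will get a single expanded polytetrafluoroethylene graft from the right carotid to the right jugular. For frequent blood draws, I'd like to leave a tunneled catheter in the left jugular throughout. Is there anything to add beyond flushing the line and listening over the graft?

Add checks of both veins and of the goat's behavior. When goats carry carotid-to-jugular grafts on both sides, some get narrowing of both jugulars and brain swelling inside about four weeks, and have to be put down. Labs don't all see the same thing, and it's an open question whether a graft plus a catheter does this. But if your right vein narrows while the line obstructs the left, you could be in similar trouble with a graft that still sounds fine.

Before the first few operations, agree on neurological stopping criteria with your vet. Get Doppler views of each jugular beforehand and then weekly, looking at narrowing, flow and any clot around the line. Every day, look for a puffy head, dullness, head pressing, wobbliness, loss of sight or fits. Any one of these, or compromise of both veins, needs the vet immediately. Necropsy any early death, including the brain and both veins, and count its graft.

If trouble appears, I'd first try sampling away from the neck in later goats, while still monitoring. If the first ones stay bright and drain well for considerably longer than four weeks, keep your layout and run the same checks on all six.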